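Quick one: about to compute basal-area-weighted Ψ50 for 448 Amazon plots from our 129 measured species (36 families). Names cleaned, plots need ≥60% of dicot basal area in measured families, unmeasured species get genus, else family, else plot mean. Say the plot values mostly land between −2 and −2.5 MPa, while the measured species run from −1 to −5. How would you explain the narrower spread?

A basal-area-weighted value is an average over all the trees in a plot, so vulnerable and resistant species offset each other. The species range, by contrast, is set by the two most extreme of 129 values. A plot could approach −5 MPa only if nearly all its basal area belonged to the most resistant species, which is very unlikely in a diverse Amazon forest.

For a rough sense of scale, suppose species have a standard deviation of 0.8 MPa and a plot behaves like 25 to 50 equally weighted, independent taxa. The standard deviation of plot means would be 0.8 divided by the square root of that number, or about 0.11 to 0.16 MPa. Most plots would then fall within a band about half a megapascal wide, which is what you describe.

Could the gap-filling be responsible instead? Genus and family means do erase differences among the species assigned to them, so they can trim the contrasts between plots. But much of that lost variation would have cancelled within each plot anyway. Only the part that runs consistently one way, such as dry-site species being more resistant than their wet-site relatives, would have shifted the mean much. Assigning the plot mean to the remaining trees leaves that plot's value unchanged. Even with every species measured, you would expect plots to span far less than 4 MPa.

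So the narrower spread is mainly the ordinary result of averaging many species, with some extra smoothing from imputation. Most plots contain a mixture whose centre lies around −2 to −2.5 MPa, and differences between their estimates reflect shifts in basal area towards more or less resistant taxa. A plot averaging −2.2 MPa can still contain trees from both ends of your species range.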